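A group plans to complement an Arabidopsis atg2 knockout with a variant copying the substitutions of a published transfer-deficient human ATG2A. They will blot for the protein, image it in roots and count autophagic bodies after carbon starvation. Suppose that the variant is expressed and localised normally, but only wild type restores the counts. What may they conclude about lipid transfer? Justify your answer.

The design borrows a supposedly selective mutation without testing what it should spare. Where functions depend on common structure, removing one may remove another, exaggerating the first one's importance. Thus a YAP mutation intended to exclude the partner TEAD also weakens association with SRF, and falsely implicates TEAD in some responses.

Here the intended loss is lipid transfer and the possible extra loss is membrane tethering. Thin evidence links some human transfer mutants to poor tethering, so the plant variant is suspect, though not known to be defective.

They may conclude that the residues matter beyond targeting, but not that transfer itself is required. A normally expressed protein can reach one membrane without securing the second. They should titrate purified variant and wild type in a liposome capture assay with a no-protein control, and measure transfer under matched conditions. Normal capture with lost transfer would support the stronger claim. Without that, they must acknowledge tethering as an alternative.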